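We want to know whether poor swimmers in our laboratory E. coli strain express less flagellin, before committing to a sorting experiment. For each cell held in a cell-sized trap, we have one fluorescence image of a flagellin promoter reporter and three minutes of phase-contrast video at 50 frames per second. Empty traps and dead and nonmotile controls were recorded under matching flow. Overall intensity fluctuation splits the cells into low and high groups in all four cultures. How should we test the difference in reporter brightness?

Your comparison depends mostly on who belongs in the poor-swimmer group. Tightly trapped cells can pass in and out of long quiet periods, so your low group may include many able swimmers filmed at a quiet time. They could dilute a real expression difference and exaggerate how many poor swimmers there are to sort. Agreement among cultures does not exclude this. Rebuild the groups first.

1. Convert each trap's mean brightness into a running amplitude by dividing the standard deviation in a sliding 5-second window by that of an empty trap. Inspect these traces for switching. Treat the controls likewise, but keep experimental cells that resemble them.

2. Combine the amplitudes with equal weight per cell. If two peaks emerge, fit two Gaussians and use the intersection of the weighted curves as the boundary. If not, relate fluorescence to amplitude continuously.

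3. Record each cell's quiet-period durations and q, the proportion of its windows below the boundary. Start with q above 0.9 for persistently slow, below 0.1 for persistently fast, and everything else for switching. These limits have not been validated.

4. Compare background-corrected fluorescence among the three classes within each culture. Your main contrast is persistently slow cells against all those capable of fast motion. Bootstrap cultures and then cells for its interval.

5. Report class sizes, recording length and the number of persistently slow cells that look nonmotile. List mean q separately, as it measures time spent slow.

6. Redo the contrast with other windows, other limits and shortened videos. If the slow class keeps shrinking up to three minutes, its size is an upper bound and you need longer videos.

How much the original grouping misleads is uncertain, so compare both versions. Before sorting, confirm any association in freely swimming cells, because trap amplitude is not a calibrated speed.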